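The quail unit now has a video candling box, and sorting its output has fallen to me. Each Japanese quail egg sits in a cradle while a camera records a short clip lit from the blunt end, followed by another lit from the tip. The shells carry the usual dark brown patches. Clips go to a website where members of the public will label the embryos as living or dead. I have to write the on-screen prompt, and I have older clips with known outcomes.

Asking "Can you see veins?" is tempting, but video still records light that has crossed a patchy shell, and my viewers are still novices. Hidden vessels would turn into votes for death, and blood rings could be just as hard to find.

I will have them pause the blunt-end clip on its clearest frame and answer "Is the edge of the bright air pocket sharp, blurred, or unreadable?" Sharp suggests alive. Blurred suggests dead or infertile, since the edge softens as contents decay and is indistinct in infertile eggs too. Earlier clips showing a growing, defined shadow will identify the fertile ones. For split votes, an evenly dark, cleanly outlined shadow in the tip view will favor life.

This cue has only thin support, from ibis photographs, and quail develop faster. I will find the first dependable day from eggs that hatched, display age-matched examples, and run other old clips blind, checking living and dead cases separately. An experienced technician will recandle flagged eggs before any are removed.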